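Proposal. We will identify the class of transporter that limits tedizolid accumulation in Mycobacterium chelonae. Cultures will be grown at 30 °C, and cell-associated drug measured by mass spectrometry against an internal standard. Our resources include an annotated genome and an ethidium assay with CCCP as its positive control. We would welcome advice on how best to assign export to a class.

Review. Your only functional tool at present is a broad inhibitor characterized with a proxy substrate. Sorting mechanisms with such a tool requires that no response mean no involvement, which a proxy cannot establish. Should CCCP raise ethidium but not tedizolid, you could end up assigning export to the ATP-driven class by a faulty elimination.

I raise this because linezolid in M. abscessus can behave that way despite genetic evidence for a pump of the proton-driven MmpL family. The evidence covers a single drug and transporter and has no settled explanation, so your system may or may not follow it.

Please describe any null as no detectable CCCP effect, and budget for inducible knockdowns in both classes. After depletion, fix half of each culture, starting with 4% paraformaldehyde for one hour, and verify in your species that fixation stops transport while preserving a known wall defect. Compare tedizolid in depleted and undepleted cells within each half. Propose a transporter only where its loss raises the drug in live cells alone, and where active protein reverses this but a similarly abundant inactive mutant does not.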